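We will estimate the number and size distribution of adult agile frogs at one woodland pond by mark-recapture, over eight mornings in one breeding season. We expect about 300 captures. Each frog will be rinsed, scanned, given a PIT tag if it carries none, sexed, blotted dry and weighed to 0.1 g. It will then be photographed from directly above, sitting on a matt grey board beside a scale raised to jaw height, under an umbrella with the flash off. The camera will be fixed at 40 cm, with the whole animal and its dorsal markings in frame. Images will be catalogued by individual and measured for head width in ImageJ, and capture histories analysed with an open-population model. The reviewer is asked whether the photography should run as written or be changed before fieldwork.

My first thought is whether the photograph gives you a true head width. At 40 cm, a jaw sitting an assumed 1 cm above the scale would read about 2.5% too wide, but you have raised the scale to jaw height, which removes that bias. The fixed overhead camera keeps the geometry consistent, and an ordinary sensor should give ample resolution with the whole frog in frame. Wet skin could obscure the outline with glare, but blotting, shade and no flash deal with that.

Then there is the frog, which has been caught, rinsed, perhaps tagged, and set on an unfamiliar grey surface. It may lighten or darken with temperature, stress and background, and breeding males can look darker and puffier. That could matter if you recognised individuals by their markings, but identity comes from the PIT tag. Head width is set mainly by bone, so neither colour change nor the weight a female loses at spawning should disturb it.

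An agile frog may also jump, and you can expect some retakes. By then, however, it has been identified, sexed and weighed, so even an escape costs you one image while leaving its capture history intact. Drying is a concern for any blotted amphibian, but a brief photograph in shade on a morning early in the year adds little exposure. Could the experience make frogs avoid recapture or leave the pond? If handling has that effect, capture and tagging are much likelier causes, and altering the photograph would not remove them.

Finally, repeated captures could give some frogs too much weight in the size distribution, but cataloguing by individual lets each count once and gives you repeat measurements for judging error.

I find nothing here that warrants a change, and I am confident that the photography should run as written.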